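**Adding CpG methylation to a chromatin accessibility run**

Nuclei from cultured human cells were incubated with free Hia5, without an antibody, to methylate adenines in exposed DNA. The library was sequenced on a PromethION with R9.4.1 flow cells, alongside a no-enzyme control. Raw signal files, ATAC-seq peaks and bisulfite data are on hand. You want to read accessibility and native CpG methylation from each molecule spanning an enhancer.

The usual approach is to take both marks from Megalodon's all-context model, but its CpG calls become unreliable where 6mA is dense. Methylated adenines disturb the current whether the enzyme was tethered or free. Here the errors will gather in open chromatin, including your enhancers, while genome-wide results may still look acceptable.

**Remedy.** Change the CpG caller to Nanopolish or nanoHiMe. Both use hidden Markov models that withstand nearby 6mA, and explicit modelling of that mark adds very little to CpG accuracy.

1. Basecall using the standard high-accuracy Guppy model, and map the reads using minimap2.
2. Link reads to their signal with `nanopolish index`, then run `nanopolish call-methylation`. It reports LLR = ln[P(signal | methylated) / P(signal | unmethylated)].
3. Accept LLR ≥ 1.5 as methylated and LLR ≤ −1.5 as unmethylated. Calculate fractions from accepted calls only. Clustered CpGs receive one shared result.
4. Measure 6mA separately over windows of about 50 bp, as smaller windows are less dependable. Prefer nanoHiMe, although it cannot locate single adenines. Megalodon's adenine probabilities are also usable when averaged per window.
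5. Try a range of 6mA cutoffs, taking 32 as a strict initial LLR for nanoHiMe. This design has no IgG sample, so compare the fraction of positive windows within accessible peaks against the no-enzyme control. Choose a cutoff that keeps good enrichment without losing too many windows.
6. Combine the two outputs by read identifier and position.

**Verification.** Calculate correlation and mean signed difference against bisulfite separately for labelled and unlabelled regions. Do not presume that errors run in a particular direction.

**Limits.** The supporting evidence is sparse and does not extend to R10, Dorado, Remora or CpG-specific neural models. To assess another caller, sequence amplified DNA given no enzyme, M.SssI, Hia5 or both, and compare its CpG accuracy with and without 6mA.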